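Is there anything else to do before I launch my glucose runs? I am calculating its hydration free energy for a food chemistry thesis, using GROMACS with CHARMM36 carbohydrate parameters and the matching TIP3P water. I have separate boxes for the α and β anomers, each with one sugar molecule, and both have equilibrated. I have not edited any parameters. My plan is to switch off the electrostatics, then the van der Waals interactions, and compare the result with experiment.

You can launch them as planned. There is a known parameter problem with this calculation, but it arises in AMOEBA. That force field's usual workflow scales hydroxyl oxygen quadrupoles to 0.6–0.7, a correction tuned on small alcohols, which leaves glucose about 4–6 kcal/mol less negative than the common reference. AMOEBA users should keep full oxygen quadrupoles for dilute glucose, although doing so worsens diffusion at high concentration.

You are using CHARMM36, which describes electrostatics with fixed point charges. It has no atomic quadrupoles, so there is nothing to restore, and you should leave its charges alone.

Take the free energy of switching off electrostatics in vacuum, then subtract the free energies of switching off electrostatics and van der Waals interactions in water. Run three independent replicates per anomer and use their spread for your uncertainty. Weight the results 36% α and 64% β.

The customary experimental value is about −25.5 kcal/mol. Mention in your thesis that it is uncertain, because glucose's vapor pressure is so low.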